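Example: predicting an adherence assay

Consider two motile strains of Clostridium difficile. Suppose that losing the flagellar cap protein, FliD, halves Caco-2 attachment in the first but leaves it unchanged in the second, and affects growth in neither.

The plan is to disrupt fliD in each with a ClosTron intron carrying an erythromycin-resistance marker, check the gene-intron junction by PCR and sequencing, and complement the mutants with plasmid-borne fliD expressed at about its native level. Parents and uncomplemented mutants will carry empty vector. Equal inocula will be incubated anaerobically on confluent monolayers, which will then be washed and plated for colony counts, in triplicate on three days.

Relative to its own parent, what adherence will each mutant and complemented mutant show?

With equal inocula and unchanged growth, the colonies recovered after washing should track attachment. An intron could also disturb neighbouring genes, but the main worry would be the flagellin gene, fliC, which has its own promoter, and complementation checks directly that any defect comes from losing FliD. Empty vector shares the plasmid burden across the groups, and near-native expression should restore the cap without overshooting.

The first strain's mutant should therefore adhere at about 50% of its parent's level, returning to about 100% when complemented. The second strain's mutant and complemented mutant should both adhere at about 100% of their parent's level.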